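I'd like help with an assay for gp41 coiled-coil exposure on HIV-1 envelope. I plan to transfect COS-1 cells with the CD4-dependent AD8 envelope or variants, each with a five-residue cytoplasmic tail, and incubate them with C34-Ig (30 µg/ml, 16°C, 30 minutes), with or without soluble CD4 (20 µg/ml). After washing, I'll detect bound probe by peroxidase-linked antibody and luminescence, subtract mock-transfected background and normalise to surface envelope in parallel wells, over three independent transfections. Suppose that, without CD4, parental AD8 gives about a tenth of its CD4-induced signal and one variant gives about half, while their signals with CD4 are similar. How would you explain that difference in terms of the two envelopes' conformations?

My first concern is the shortened tail, because truncation can loosen the envelope's external portion and expose hidden epitopes. To explain this result, though, it would have to open the variant much more than the parent. Both carry the same truncation, and the parent still shows tenfold induction by CD4, so it has remained largely closed. The tail could shift the absolute values, but I doubt it creates a fivefold difference.

Next I wonder what the probe does besides reporting. C34-Ig binds the HR1 groove and can trap envelopes that expose it only briefly, so the signal accumulates over 30 minutes. Incubation at 16°C also affects how quickly envelopes enter and leave that state. These conditions are shared, so they allow a comparison, but I wouldn't read half the signal as half the trimers being open at once.

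Finally, soluble CD4 can cause gp120 shedding and decay of the exposed state, which could shrink the reference signal and inflate a ratio. The low temperature limits this, and similar expression-normalised signals with CD4 argue against either a depressed variant reference or a groove that simply binds the probe better.

I would therefore conclude that the variant more readily adopts a CD4-bound-like conformation spontaneously, with the gp41 coiled coil formed and exposed. Parental AD8 stays mostly closed until CD4 triggers it, and both reach similar exposure once triggered. This suggests a less stable closed state or a lower barrier to opening in the variant, although it does not itself demonstrate CD4-independent entry.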